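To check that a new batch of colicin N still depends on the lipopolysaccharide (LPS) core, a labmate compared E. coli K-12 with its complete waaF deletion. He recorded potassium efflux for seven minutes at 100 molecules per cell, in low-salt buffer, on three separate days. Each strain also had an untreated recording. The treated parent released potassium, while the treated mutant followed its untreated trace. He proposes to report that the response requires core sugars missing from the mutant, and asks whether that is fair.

His reading is sound. Controls of this kind become doubtful when the deleted gene merely supplies a sugar precursor, as galU does. Such a block can leave some receptor, which may be ample for a small dose. They are also doubtful when their only credential is a growth assay, which can rank mutants differently from efflux.

Here the deleted gene is waaF, the transferase that adds the second heptose. Without that step, the sugars built upon it cannot be attached, however much precursor is available. He has also tested the strain in the very readout, dose and duration that he will report.

He should finish the analysis as usual. He zeroes each trace at colicin addition, subtracts the corresponding untreated drift, and divides the mutant's corrected initial slope by the parent's for each day. He then reports the three ratios and their spread. A mutant that matches its untreated control, beside a responding parent, supports dependence on the core beyond the first heptose under these conditions. No additional mutant is needed for that claim.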